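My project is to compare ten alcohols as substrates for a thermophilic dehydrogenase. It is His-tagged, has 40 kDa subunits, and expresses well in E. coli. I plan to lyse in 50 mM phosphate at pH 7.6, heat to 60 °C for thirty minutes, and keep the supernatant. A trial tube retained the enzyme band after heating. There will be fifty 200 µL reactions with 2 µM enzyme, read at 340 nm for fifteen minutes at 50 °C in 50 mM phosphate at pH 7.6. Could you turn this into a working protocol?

Heat enrichment suits this experiment. It becomes doubtful when an enzyme heated near neutrality is then assayed in acid, where it can precipitate despite having survived the heat. You prepare and assay at pH 7.6 in the same buffer, so there is no acid shift and no reason on that account to add an affinity column.

1. Work out the enzyme needed from mg = µM × mL × kDa / 1000. Fifty reactions total 10 mL, so you need 2 × 10 × 40 / 1000, or 0.8 mg. Prepare about twice that to cover controls and repeats, using your trial tube to estimate the culture volume.
2. Resuspend the cells in your phosphate buffer, lyse them, and centrifuge away the debris. Process cells carrying an empty vector alongside them.
3. Heat both lysates at 60 °C for thirty minutes, timing from when the liquid reaches temperature. Cool them on ice, centrifuge thoroughly, and collect the supernatants.
4. Measure total protein and estimate your enzyme's share from an SDS-PAGE gel, since some host protein will remain.
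5. Run a routine pilot. Hold an aliquot at 2 µM, pH 7.6 and 50 °C for fifteen minutes, spin it, and compare supernatant and pellet on a gel. Confirm that a known substrate turns over.
6. Once the pilot passes, prewarm buffer, cofactor and each alcohol, and start the reactions with enzyme. Cover the wells or cuvettes to limit evaporation, and record absorbance at 340 nm.
7. Include blanks without alcohol and controls with the empty-vector extract, which will reveal any surviving host activity. Subtract the background and compare initial slopes from the linear part of each trace.

Keep the alcohol concentration the same throughout, and use one enzyme batch for all ten so that the rates are directly comparable.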